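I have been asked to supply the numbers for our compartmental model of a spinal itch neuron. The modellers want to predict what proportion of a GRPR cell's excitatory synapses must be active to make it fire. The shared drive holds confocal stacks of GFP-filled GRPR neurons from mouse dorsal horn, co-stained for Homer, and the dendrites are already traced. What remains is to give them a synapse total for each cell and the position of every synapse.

Their prediction depends directly on my total, so I need to know whether these images can provide it. They cannot. Many excitatory synapses on GRPR neurons have barely detectable Homer, however well the surrounding tissue stains. I would give the model too few synapses, and any given number of active inputs would look like too large a proportion. There is no established correction factor.

I need new tissue from GRPR Cre mice, co-injected with Cre-dependent PSD95-tagRFP and GFP vectors and perfused about 18 days later. If our line is CreERT2, tamoxifen goes in on day four or five. Totals per cell require labelling sparse enough for reconstruction. I will trace only neurons expressing both constructs and record every red punctum in their spines and shafts.

Extra PSD95 can itself change synapse size and number, so I will compare spine density with GFP-only controls and check that puncta face glutamatergic boutons. The tag is not proven to reveal every synapse, so I will ask the modellers to run a range of totals.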